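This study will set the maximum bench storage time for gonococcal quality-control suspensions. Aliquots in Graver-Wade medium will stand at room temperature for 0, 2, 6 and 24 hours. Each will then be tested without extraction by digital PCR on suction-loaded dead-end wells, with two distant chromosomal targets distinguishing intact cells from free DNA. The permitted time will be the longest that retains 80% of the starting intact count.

Gonococci can lyse in PCR mix, so premixing, however brisk, could add damage that we would mistake for storage loss, particularly if aged cells are more fragile. We will therefore partly fill the wells with cells in medium, at about 0.1 per well, then add concentrated mix, then seal with oil. Subsequent lysis leaves both targets together. Retention will use dilution-corrected values of ln[q0/(qA × qB)], where q0, qA and qB are the fractions negative for both targets, A and B. Parallel premixed aliquots will measure the bias, whose size is unknown.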